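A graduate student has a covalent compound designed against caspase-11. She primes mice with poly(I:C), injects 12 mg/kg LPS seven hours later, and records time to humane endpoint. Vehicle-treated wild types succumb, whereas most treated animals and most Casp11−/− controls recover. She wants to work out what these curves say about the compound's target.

Suppose an animal succumbs when injury exceeds a threshold H. At LPS dose d, write injury as I(d) in wild types, T(d) without TLR4, and C(d) without caspase-11.

Her controls establish that, typically, C(d) < H < I(d). They leave T(d) unknown. Poly(I:C) induces caspase-11 without TLR4, but TLR4 still adds to injury. Whenever T(d) < H, a pure TLR4 blocker therefore rescues mice too.

Separating the explanations requires T(d) > H, with C(d) still appreciably smaller. She should thus titrate LPS in PBS in all three primed genotypes and select the smallest dose at which Tlr4−/− mice reliably succumb while Casp11−/− mice keep an advantage. About 25 mg/kg is a starting estimate, resting on one colony. Without such a dose, survival cannot isolate caspase-11.

Raising d also raises C(d), so only around a quarter of Casp11−/− mice may live. Lowering d to save more restores the ambiguity.

Finally, TLR4 still accelerates death, so she must observe past 48 hours and show that the compound beats vehicle in Tlr4−/− mice. Distinguishing caspase-11 from downstream targets requires biochemical evidence.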